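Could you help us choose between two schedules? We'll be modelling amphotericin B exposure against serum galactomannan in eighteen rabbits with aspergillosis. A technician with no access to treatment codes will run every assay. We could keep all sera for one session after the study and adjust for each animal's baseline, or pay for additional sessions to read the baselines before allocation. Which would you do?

Extra sessions might seem to threaten blinding, but your technician never sees the codes.

What matters is that your first schedule relies on arithmetic to repair an unsuitable starting value. When a signal begins near an instrument's upper limit, real changes barely register, and no later adjustment restores them.

Some rabbits carry high galactomannan before infection and throughout a study, for reasons still unknown. Unadjusted, they make amphotericin look ineffective. Adjusted, they remain uninterpretable, so you would have infected and dosed them for no usable response data.

Read the baselines first. Screen during acclimatisation, ahead of any surgery, with a prespecified cutoff starting from 0.5. Confirm positives on a new sample and replace those that persist. Should a third fail, 32 candidates give about 90% assurance of eighteen, but your colony may be unaffected, so test a batch before buying that many. Assay again within a day before inoculation, and allocate only when those results are back.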